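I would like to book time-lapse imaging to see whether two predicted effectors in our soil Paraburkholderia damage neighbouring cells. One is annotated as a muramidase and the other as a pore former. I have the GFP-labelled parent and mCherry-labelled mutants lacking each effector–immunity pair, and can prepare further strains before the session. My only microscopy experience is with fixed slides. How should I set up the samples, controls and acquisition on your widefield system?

Mix exponential parent and mutant cultures 1:1 at an OD600 of about 5, spot 1 µl on a 1.5% agarose pad made in your competition medium, and seal under a No. 1.5 coverslip. You want a touching monolayer.

Book three hours at growth temperature. Use 100× oil phase contrast with autofocus, imaging five fields every two minutes in both colours with minimal illumination.

Prepare a secretion-dead attacker, attackers lacking each effector, and immunity-complemented targets, and include targets alone to check phototoxicity.

Expect rounding and bursting from the muramidase, and arrest or shrinkage from the pore former. SYTOX Blue reports permeabilisation (propidium iodide overlaps mCherry), although small pores may only depolarise cells.

Beforehand, confirm killing on plates and practise making pads, since wet ones let cells drift. If the muramidase is secreted but doesn't kill, your strain may tolerate it even without immunity. Try E. coli targets, using an attacker stripped of other antibacterial effectors that would mask it.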